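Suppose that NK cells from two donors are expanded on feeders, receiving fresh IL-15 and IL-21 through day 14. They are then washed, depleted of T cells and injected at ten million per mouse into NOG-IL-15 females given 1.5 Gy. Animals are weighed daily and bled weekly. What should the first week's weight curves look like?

Only a wash separates prolonged stimulation from the test. Washing replaces the liquid around cells, but changes within them take time to reverse. Culture history can matter even when cells look healthy: rat insulin-producing cells left for nearly a week without serum can stop responding to a steroid that earlier made them divide, for unknown reasons.

Here the relevant history is two weeks of cytokines, and the curves may dip at 24–48 hours, probably because the cells enter the mice activated. They release interferon-gamma, although its responsibility is unproven. The dip is usually transient, but one donor's may be drastic, and 1.5 Gy adds its own loss and slow recovery. Reading this as graft-versus-host disease would prompt more T-cell depletion, which cannot be relied on to help.

To aim for flat curves, move the wash to day 12 and culture without any cytokines until injection. A rest of two to four days can prevent the dip with no reduction in engraftment. Use 0.9 Gy on day 10. Since the effect is not seen consistently across labs, test rested and unrested cells from both donors, with an irradiation-only group to show the radiation's share.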